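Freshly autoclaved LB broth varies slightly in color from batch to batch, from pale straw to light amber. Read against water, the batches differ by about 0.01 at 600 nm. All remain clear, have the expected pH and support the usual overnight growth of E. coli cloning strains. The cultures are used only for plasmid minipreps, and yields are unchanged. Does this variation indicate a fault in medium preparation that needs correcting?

No, this is normal and needs no correction. LB darkens a little in the autoclave, mainly through browning reactions between amino compounds and the small amounts of sugar in yeast extract. The shade depends on the ingredient lot and the total heat exposure, which changes with bottle size, load and cooling time. A difference of 0.01 at 600 nm is negligible for miniprep cultures, and clear broth with the right pH, normal growth and unchanged yields has passed the checks that matter.

Carry on preparing it as you do now. If you ever need an accurate OD, for example when making competent cells, blank with the same batch you used for the culture. If you would like a more uniform color, keep bottle volumes similar, autoclave at 121 °C for 15 to 20 minutes for volumes up to about a liter, and unload once it is safe rather than leaving the broth hot for hours.

A batch would only deserve attention if it came out distinctly brown, turned cloudy on the shelf or gave poorer growth. In that case, discard it and check the autoclave cycle and the powder before making more.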